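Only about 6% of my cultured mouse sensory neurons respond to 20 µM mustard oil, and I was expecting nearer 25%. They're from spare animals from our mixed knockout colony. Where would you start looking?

I'd start with the genotypes of those spare animals. Mustard oil at 20 µM acts mainly through TRPA1, so if the colony carries a Trpa1 null allele, you may be culturing knockouts or heterozygotes, which can also respond less. Pooling ganglia across animals could easily give 6%. Trpv1 nulls may also respond weakly, since TRPV1 may help maintain TRPA1 sensitivity, though this varies between labs and agonists and needs checking in your line. Check which alleles are segregating, genotype any saved tissue, and run a confirmed wildtype alongside your next prep, keeping each mouse separate.

If the wildtype is low too, suspect the mustard oil, which is volatile and degrades in water. Make a fresh 100 mM stock in dry DMSO and dilute it just before use. Also, 20 µM can miss weaker cells, particularly with short applications, so apply it for 60 seconds and follow with 100 µM. Going much higher starts to recruit TRPV1.

Finish that run with 1 µM capsaicin and then 50 mM KCl, counting only KCl responders in your denominator. Keep mustard oil first, since capsaicin can desensitise the response.

If only the colony mice respond poorly, it's the animals. Compare them at 20 µM, as a high dose can hide reduced sensitivity. If the wildtype was also low and fresh agonist or 100 µM restores responses, it was the stock or dose. If capsaicin responses are scarce as well in mice with intact Trpv1, you're probably losing or damaging small neurons, so shorten the digestion, triturate more gently and image within 24 hours. Should genotyping be slow, a couple of ordinary C57BL/6 mice will get you going.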